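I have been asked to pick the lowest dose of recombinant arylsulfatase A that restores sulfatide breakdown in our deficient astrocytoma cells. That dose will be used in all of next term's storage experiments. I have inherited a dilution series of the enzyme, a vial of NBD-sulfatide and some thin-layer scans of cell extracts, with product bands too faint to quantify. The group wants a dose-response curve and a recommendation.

The natural first move is to load with albumin again and scan the cell extracts harder. But little substrate gets in that way, and most fluorescent product is exported. Effective low doses would look inactive, and I would recommend too much enzyme.

Sulfatide is an anion, so I can deliver it as I would a plasmid. Each pretreated 35 mm dish will get 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. That should roughly triple or quadruple loading. The estimate is thinly supported, so I'll first check label per milligram of protein and viability beside albumin, and look for perinuclear vesicles.

After 6 hours at 37 °C, I'll wash and chase for 18 hours without phenol red. That medium is my sample. I'll recover its lipids on C18, separate them beside standards, and plot released product per milligram of cell protein against dose. I'll recommend the lowest dose reproducibly above untreated cells, provided galactosylceramide appears, since fatty acid alone doesn't prove the enzyme worked.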